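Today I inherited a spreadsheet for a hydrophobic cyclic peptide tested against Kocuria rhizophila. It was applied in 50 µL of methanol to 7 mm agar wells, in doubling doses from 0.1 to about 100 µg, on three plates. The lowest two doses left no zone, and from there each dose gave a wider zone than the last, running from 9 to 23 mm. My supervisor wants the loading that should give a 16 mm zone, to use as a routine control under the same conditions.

The zones keep widening all the way to the top dose, which is the first thing to check with a greasy peptide in methanol. Such compounds can peak at a low loading and lose the zone altogether about tenfold higher. The evidence for that is thin and the cause unknown, so chemistry alone would not tell me. Had I been given only heavy loadings, or seen shrinking zones at the top, I would need more dilutions to find where activity starts and stops.

This series already covers three orders of magnitude in close steps without turning down. The ordinary analysis applies.

I'll subtract the well diameter from each measurable zone, halve the result, square it, and regress that on log dose. The two blanks stay on the graph as below detection. A 16 mm diameter means a width of 4.5 mm, so after checking the residuals I'll read off the dose at 20.25 mm². That lies comfortably within the measurements, and I'll recommend it for the same volume, medium and organism.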